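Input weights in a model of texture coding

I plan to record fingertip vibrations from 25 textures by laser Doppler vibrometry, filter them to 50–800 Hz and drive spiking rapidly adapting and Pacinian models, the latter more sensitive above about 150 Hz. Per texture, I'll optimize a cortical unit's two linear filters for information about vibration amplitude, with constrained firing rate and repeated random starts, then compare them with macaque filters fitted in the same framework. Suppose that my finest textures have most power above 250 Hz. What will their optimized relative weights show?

The optimizer can only exploit information that reaches each input. Above 250 Hz, Pacinian thresholds are roughly a tenth of a micrometre to a micrometre, whereas rapidly adapting thresholds are roughly ten micrometres or more. Fine textures producing vibrations of around a micrometre to a few micrometres should therefore drive the Pacinian model well and the rapidly adapting model sparsely.

Saturation could reverse that advantage if Pacinian firing stayed at its ceiling while the other channel still tracked amplitude. This would require sustained vibration far above threshold, probably tens of micrometres, which is unlikely for the finest textures. Pacinian responses are compressive, but firing rates of up to several hundred spikes per second still allow amplitude fluctuations to be followed. The cortical rate constraint limits output without making a nearly silent input informative.

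The shared framework might also impose similar filters regardless of stimulus. It could influence their smoothness and duration, but to determine relative weights it would have to override a sensitivity difference of roughly tenfold or more. The procedure is the same for every texture, so shifts in weighting with spectrum would reflect the inputs, and random starts guard against accidental optima. A general resemblance to macaque filter shapes would be weaker evidence than such shifts.

The finest textures should yield Pacinian-dominated weights, with small, poorly constrained rapidly adapting contributions when both inputs are compared on a common scale. Textures with more power below about 100 to 150 Hz should shift weight towards the rapidly adapting input.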